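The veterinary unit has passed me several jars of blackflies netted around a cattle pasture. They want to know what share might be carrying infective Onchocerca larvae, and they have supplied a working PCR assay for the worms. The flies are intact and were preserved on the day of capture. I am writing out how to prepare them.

Whole flies would also score positive for worms they had merely swallowed. I remember that tsetse surveys avoid this by extracting the head plus proboscis, where ingested trypanosome DNA reportedly lasts a day, against up to eight in abdomens. Those heads still reveal organisms living mainly elsewhere, including T. brucei and Sodalis.

Infective Onchocerca larvae reach the head, so I will extract heads with mouthparts, using clean blades. The preliminary tsetse timings may not transfer. I will compare some matching bodies and report head positivity as a proxy only.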